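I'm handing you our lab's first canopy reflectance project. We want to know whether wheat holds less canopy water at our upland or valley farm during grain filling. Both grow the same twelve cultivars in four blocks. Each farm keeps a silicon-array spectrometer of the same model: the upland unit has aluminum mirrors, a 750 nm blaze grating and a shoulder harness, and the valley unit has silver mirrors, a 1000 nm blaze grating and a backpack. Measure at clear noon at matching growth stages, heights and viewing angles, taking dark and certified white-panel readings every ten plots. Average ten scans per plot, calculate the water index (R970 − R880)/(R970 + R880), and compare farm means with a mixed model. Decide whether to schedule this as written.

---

Farm and spectrometer are completely confounded here, so I need the two instruments to give the same index for the same canopy. Do they have any reason not to?

The mirrors and gratings certainly change throughput. Aluminum has a reflectance dip in the low 800s, and a 750 nm blaze is less efficient at 970 nm than a 1000 nm blaze. But those are multiplicative effects, and dividing by the white panel cancels them. Harness versus backpack shouldn't matter with height and angle fixed, and frequent darks should handle most thermal drift.

What wouldn't cancel? Stray light is additive and disappears when the shutter closes, so dark subtraction misses it. I know silicon's sensitivity is falling steeply by 970 nm, and atmospheric water vapor trims the sunlight there too. Those pixels therefore receive a weak true signal alongside light scattered from brighter wavelengths. The upland optics favor those shorter wavelengths relative to 970 nm, so its contaminated fraction could well be larger.

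Would the panel rescue that? Only if panel and canopy had the same spectral shape. The panel is bright throughout the visible, where wheat is dark, so it suffers proportionally more contamination, and calculated R970 comes out too low. If stray light adds five percent to the panel signal and two percent to the canopy signal, R970 falls about three percent and the index shifts by roughly 0.015. Those figures are illustrative, but a real farm difference might be no bigger. The upland wheat would look wetter than it is, and neither averaging scans nor a mixed model could separate that from the site effect.

Both units might suppress stray light well enough. I can't tell from their specifications, but I think the risk is substantial, and removing it costs little.

I won't schedule this as written. I'll carry the valley unit, with its better near-infrared optics, to both farms, alternating visits on clear days at matched growth stages, and keep the rest of the protocol.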